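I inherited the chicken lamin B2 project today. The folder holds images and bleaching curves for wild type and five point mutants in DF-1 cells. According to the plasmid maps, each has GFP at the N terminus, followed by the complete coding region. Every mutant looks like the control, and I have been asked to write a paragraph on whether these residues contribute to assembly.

The complete coding region means that every construct still ends in CaaX and can be farnesylated. A membrane anchor could give me a bright, slowly recovering rim even if polymerization were poor. I therefore cannot count the curves as independent support for the images.

I need six more plasmids: wild type and all five mutants with the motif's cysteine switched to serine. I'll run all twelve in DF-1 at comparable expression, score localization on days one and two, and bleach matching compartments. The new wild type is indispensable, because otherwise I could blame a mutation for a faint rim caused simply by losing the anchor.

If a mutant becomes more cytoplasmic or mobile than that control, I'll suspect that anchoring was compensating. I'd then test purified protein by pelleting, remembering that aggregates pellet too. If nothing changes, the cells' own lamins might still be helping.

I only know of this masking in a fly lamin, so it remains a possibility to test here. Today's paragraph will say that no difference was detected with farnesylation intact and that the assembly question is open.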